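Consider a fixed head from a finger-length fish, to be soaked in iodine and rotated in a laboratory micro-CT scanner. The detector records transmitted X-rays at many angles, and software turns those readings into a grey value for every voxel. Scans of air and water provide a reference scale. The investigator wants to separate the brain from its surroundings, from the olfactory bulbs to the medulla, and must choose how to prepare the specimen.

For a single X-ray energy, transmission obeys −ln(I/I₀) = ∫μ dx, where μ is attenuation along the path. Standard reconstruction assumes this additivity.

A laboratory tube, however, emits many energies. Dense material preferentially removes the lower ones, leaving a more penetrating beam. Other tissue along that ray therefore seems to attenuate less.

Eye lenses become just such material once they absorb iodine. Rays crossing both are especially affected, so a dark band can form between the eyes, overlapping the brain.

Calibration applies HU = 1000 × (g − g_water)/(g_water − g_air) to every grey value g alike. It therefore cannot cancel an error that depends on position.

It follows that the lenses should come out before staining. Incise each corneal rim, divide the ligament and muscle holding the lens, and withdraw it without pulling. Retain the eye cups to avoid disturbing the brain. Diffusion distances are short, so regularly refreshed stain reaches the brain in days with the skull intact.

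This argument predicts the bias's direction, but its magnitude remains unmeasured. Check the stained slices between the orbits.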